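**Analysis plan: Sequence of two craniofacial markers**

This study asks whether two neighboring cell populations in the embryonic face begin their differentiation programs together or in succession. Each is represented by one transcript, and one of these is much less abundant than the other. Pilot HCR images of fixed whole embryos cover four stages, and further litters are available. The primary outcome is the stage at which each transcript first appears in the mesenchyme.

Both onsets will be scored on sections of heads frozen unfixed. Intact fixed specimens can hide the scarcer transcript's earliest expression, making it seem to follow the other. Their negatives will not count, regardless of probe dose or staining in other organs.

We will cut the region serially at 12–20 µm, fix on the slide, and run two-color HCR, stepping back through development until each signal disappears. Detection requires signal above no-probe controls on consecutive sections in several embryos. If both genes share a first positive stage, we will declare their order unresolved.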